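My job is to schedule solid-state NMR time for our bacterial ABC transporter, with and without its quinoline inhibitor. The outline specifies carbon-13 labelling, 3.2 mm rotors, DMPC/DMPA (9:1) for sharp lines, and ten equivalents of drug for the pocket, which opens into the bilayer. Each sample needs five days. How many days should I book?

Ten days would assume that something added outside reaches an embedded target. Where the surroundings obstruct it, the response is understated however carefully one measures. Jelly left on a fish retina keeps cells from staining well, probably creating false gaps in the cell map, and finer counting can't recover them.

Here the lipids could leave me with two essentially drug-free spectra and the conclusion that binding changes nothing. Substantial inhibition takes roughly 300 equivalents in DMPC/DMPA and only ten in POPE/POPG, perhaps because the drug enters the former poorly.

So bench work comes first. I'll titrate ATPase activity from 1 to at least 300 equivalents in both our mixture and POPE/POPG (4:1), matching lipid-to-protein ratios and running separate solvent controls. If the native-like sample responds at a low dose and retains its basal activity and spectral fingerprint, I'll book ten days, with both drug and reference samples in those lipids.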